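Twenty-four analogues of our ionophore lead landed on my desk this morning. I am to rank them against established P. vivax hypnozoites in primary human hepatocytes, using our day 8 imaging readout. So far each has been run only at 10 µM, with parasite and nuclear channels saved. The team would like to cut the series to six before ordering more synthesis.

What would a high count mean here? The analogue might do nothing. It might also damage the hypnozoites while injuring the hepatocytes enough that they never get cleared. Ionophores can lose apparent activity at their top doses, so sorting these counts could put our best molecule last.

Before cutting anything, I will count the nuclei. Every analogue showing approximately 20% loss or worse goes back in at lower concentrations, with no requirement that it reduced parasites the first time. Nontoxic analogues above about 75% inhibition go with them.

For ranking I need duplicate curves, twelve points in threefold steps from 50 µM, with nuclei alongside. I expect some counts to dip and then recover. Where that recovery accompanies toxicity, I will show the points but leave them out of the EC50 fit. If it occurs with healthy cells, I will suspect precipitate, dispensing or segmentation. Failed clearance is only the likely explanation, so this check matters.

My shortlist will contain only analogues that inhibit reproducibly at doses that leave nuclei numbers intact.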